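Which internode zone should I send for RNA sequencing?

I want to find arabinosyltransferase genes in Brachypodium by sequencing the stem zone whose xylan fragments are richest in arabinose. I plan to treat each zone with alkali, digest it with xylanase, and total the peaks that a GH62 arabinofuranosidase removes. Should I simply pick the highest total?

Your ranking rests entirely on GH62. In these grass fragments, at least one enzyme of that family leaves single arabinoses on consecutive xyloses untouched, so your richest zone could score low. GH51 includes an enzyme that does remove them.

For each zone, run GH62, GH51 and enzyme-free aliquots separately, using 2 μM enzyme for 24 h at 21 °C. Reports from different labs conflict, so try known adjacent and isolated arabinose fragments before attributing any gap to spacing. Then total the peaks cleaved by either enzyme and sequence the zone that leads on that measure.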